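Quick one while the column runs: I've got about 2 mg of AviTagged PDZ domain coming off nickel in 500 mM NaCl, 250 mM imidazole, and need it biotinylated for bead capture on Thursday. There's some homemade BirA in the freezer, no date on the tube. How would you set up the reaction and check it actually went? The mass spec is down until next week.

Desalt first, because high salt inhibits BirA, then check the reaction by streptavidin gel shift.

1. Exchange into 50 mM bicine or Tris, pH 8 to 8.3, with 50 mM NaCl or less if the protein tolerates it. Aim for 50 to 100 µM, roughly 2 mL for a 13 kDa construct.
2. Add 5 mM magnesium chloride, 2 mM fresh ATP, 200 µM biotin and about 1 µM BirA. Save some untreated protein.
3. Incubate for an hour at 30 °C and take a sample. Doing this today tests the old enzyme while there's time to replace it.
4. Desalt the sample, heat 1 to 2 µg in SDS buffer, cool it, and add a twofold molar excess of streptavidin tetramer. After five minutes, run it without reheating, beside each protein alone. Loss of the free PDZ band gives the fraction biotinylated, and 80% is plenty.
5. If it's incomplete, add more BirA and ATP and leave it overnight at room temperature. If nothing shifts, borrow fresh enzyme.
6. Remove free biotin by gel filtration or two desalting passes, since it competes for the beads.

If you can't find active BirA by Wednesday, label lightly with NHS-biotin in amine-free buffer and check that the domain still binds a known ligand.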